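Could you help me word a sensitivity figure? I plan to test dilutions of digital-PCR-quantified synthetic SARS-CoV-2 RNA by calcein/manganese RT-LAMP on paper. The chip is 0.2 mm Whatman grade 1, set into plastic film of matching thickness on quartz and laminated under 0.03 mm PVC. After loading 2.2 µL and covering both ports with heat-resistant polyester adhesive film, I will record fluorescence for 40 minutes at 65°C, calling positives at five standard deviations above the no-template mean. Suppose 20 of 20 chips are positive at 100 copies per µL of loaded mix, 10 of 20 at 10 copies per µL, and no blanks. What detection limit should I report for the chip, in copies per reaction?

Let's get the units straight first. Our concentrations refer to the loaded mix, so we multiply by 2.2 µL with no further dilution factor. That gives 220 copies per reaction where all twenty chips were positive, and 22 copies where half were.

Could such a small volume dry out over 40 minutes at 65°C? On open paper it certainly would, but ours has quartz underneath, plastic around the edge, PVC on top and film over both ports. Saturating a few microlitres of trapped air takes less than a nanolitre of water. Permeation through the PVC should cost roughly a few percent of the volume, whereas we would probably need to lose tens of percent to upset the reaction. A failed seal could spoil an individual chip, but twenty positives out of twenty argue against routine drying, and the negative blanks argue against drying creating false signal.

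We might also ask whether the misses at 22 copies simply received no RNA. With that average, the chance of an empty aliquot is negligible, so the misses reflect how rarely an individual molecule starts a detectable reaction. That inefficiency properly belongs in the chip's detection limit. If molecules act independently, 50% detection at 22 copies implies 95% at roughly 100 copies, which fits our upper result. However, that is an extrapolation, and we would need to test an intermediate level before claiming it.

So we report 220 copies per reaction, worded like this: "The limit of detection, defined as the lowest tested input giving at least 95% positive reactions, was 220 copies of synthetic SARS-CoV-2 RNA per 2.2 µL reaction (100 copies/µL of reaction mix; 20/20 chips positive within 40 minutes). At 22 copies per reaction, 10/20 chips were positive, and no blanks were positive."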